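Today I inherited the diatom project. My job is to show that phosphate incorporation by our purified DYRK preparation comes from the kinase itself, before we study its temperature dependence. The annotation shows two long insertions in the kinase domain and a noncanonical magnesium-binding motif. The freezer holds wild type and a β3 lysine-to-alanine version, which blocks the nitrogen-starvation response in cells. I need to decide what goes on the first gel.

Those insertions and that motif make this a divergent DYRK, so the lysine mutant might remain half active, even though it blocks the response. I could mistake that signal for contamination. Precedent is slim, so I'll measure it alongside catalytic-aspartate, activation-loop tyrosine-to-phenylalanine and atypical loop-residue mutants. I'll use equal enzyme amounts, linear conditions, replicates and a mock purification, then calculate 100 × (mutant − mock) / (wild type − mock). A well-behaved mutant near background becomes my control, whether or not it affects cells.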